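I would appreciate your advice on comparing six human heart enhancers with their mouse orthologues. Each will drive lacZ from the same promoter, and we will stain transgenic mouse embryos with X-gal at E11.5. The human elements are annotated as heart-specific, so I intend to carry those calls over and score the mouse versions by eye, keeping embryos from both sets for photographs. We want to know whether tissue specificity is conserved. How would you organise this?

Score both sets afresh, with particular attention to the liver. Some enhancers with heart-specific annotations have liver activity as well, although this is documented only by expert inspection and descriptive images of single embryos. An inherited false negative could make shared activity look like a species difference.

1. Code all embryos to conceal species and annotation, then record an explicit liver call for each. This matters most, because both orthologues need equal scrutiny.
2. Begin with pairs whose human element is accessible in fetal liver. How well that picks out cases is an open question, so cover the other pairs too.
3. Select a few apparently negative embryos from each set. Add a known liver-positive embryo and a stained nontransgenic one.
4. Embed in paraffin without xylene, which could leach the stain. Examine 5 µm sections in bright field and with H&E, checking that the positive control liver is blue and the nontransgenic liver is unstained.

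If sections uncover reporter activity that rescoring missed, section the negative member of a pair before claiming divergence. If they add nothing, compare the orthologues using your new whole-mount scores.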